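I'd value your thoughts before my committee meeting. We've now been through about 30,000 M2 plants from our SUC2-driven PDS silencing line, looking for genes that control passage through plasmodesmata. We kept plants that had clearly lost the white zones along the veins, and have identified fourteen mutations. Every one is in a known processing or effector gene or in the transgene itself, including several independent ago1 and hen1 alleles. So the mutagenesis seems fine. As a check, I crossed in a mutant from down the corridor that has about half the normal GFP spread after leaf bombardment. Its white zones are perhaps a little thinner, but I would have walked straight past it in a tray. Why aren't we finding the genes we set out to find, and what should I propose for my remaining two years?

Your screen is most likely blind to the mutants you want, as your cross suggests. SUC2-driven RNA also enters the phloem, mostly through primary plasmodesmata, and unloads in young leaves. White zones can therefore survive defects in secondary plasmodesmata, which form across existing walls, so demanding clear loss selects for broken silencing. Severe plasmodesmal mutants probably die, and redundancy will hide others. With repeat alleles already appearing, I would stop screening this way.

I'd propose driving an amiRNA against SULPHUR from the epidermal ATML1 promoter. The epidermis has little chlorophyll, so bleaching requires crossing secondary plasmodesmata into the mesophyll. Choose a clearly bleached, fertile, single-locus line, check that mesophyll-expressed P19 reduces bleaching, and screen for partial regreening, measured as chlorotic fraction of rosette area. The hit rate is uncertain, so cross in the corridor mutant as your benchmark. New lines and fresh mutagenesis will take about a year, so start now.

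Meanwhile, spend three months photographing your cross alongside the parent, both homozygous for the transgene, measuring white zone width relative to vein spacing in stage-matched leaves. Try weaker lines, hemizygous plants and different light levels. If you can pick the mutant out blind, rescreen your existing M2 seed, keeping subtle and sickly plants and retesting in M3.

Before mapping, sequence the transgene, check small RNA levels and test movement by GFP bombardment. Ideally, silencing stays intact in the producing tissue. Don't discard candidates with less small RNA until you've compared their ratio of receiving to producing tissue RNA with the parent's, since a lower ratio suggests impaired movement. Aim for two or three candidates by month fifteen.

In parallel, cross the reporters to a handful of callose synthase, glucanase and PDLP mutants or overexpressors, which gives you a chapter whatever the screen yields. Include inducible cals3m in companion cells for the SUC2 line. If strong callose closure shrinks the white zones, that reporter can detect a severe block. If it blocks GFP but leaves bleaching intact, the silencing signal may be regulated differently, which is worth pursuing itself.

Should neither reporter give you a workable screen by month twelve, make these candidate genes your main project, using inducible knockdowns for essential ones. Show the committee the cross first, because it explains the result and justifies the change.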